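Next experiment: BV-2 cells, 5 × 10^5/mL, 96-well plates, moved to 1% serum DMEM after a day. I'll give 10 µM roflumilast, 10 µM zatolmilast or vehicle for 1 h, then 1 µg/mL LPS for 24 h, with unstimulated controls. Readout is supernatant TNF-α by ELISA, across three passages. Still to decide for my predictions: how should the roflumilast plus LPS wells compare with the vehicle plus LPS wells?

LPS drives TNF-α production in BV-2 cells through TLR4. Roflumilast inhibits PDE4, allowing cAMP to accumulate and restrain TNF-α synthesis. At 10 µM it is far above its roughly nanomolar enzyme potency, and the one-hour pretreatment establishes inhibition before the early burst of cytokine. The 24-hour supernatant largely retains the effect of that burst.

The comparison assumes that drug and vehicle wells contain similar numbers of functioning cells. Low serum and LPS are shared, but their stress need not cancel if roflumilast adds toxicity, especially as 1% serum leaves more drug unbound. However, explaining a halving of TNF-α by cell loss would require losing roughly half the producing cells early, or more if they died after most secretion had occurred. Damage on that scale is unlikely at this concentration, whereas suppression through cAMP is well established. A viability measurement on the remaining cells, including those given drug plus LPS, would confirm the distinction.

Solvent is another possible difference, since DMSO can itself affect cytokine output. A 10 mM stock contributes only 0.1%, however, and a matched vehicle accounts for that small effect.

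The roflumilast plus LPS wells should therefore contain less TNF-α than the vehicle plus LPS wells, while remaining above the unstimulated controls. Suppression is likely to be partial, because 1 µg/mL LPS is a strong stimulus and PDE4 inhibition only preserves the cAMP that the cells make. The direction can be predicted with reasonable confidence, but the percentage must be measured, with supernatants diluted into the ELISA's working range.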